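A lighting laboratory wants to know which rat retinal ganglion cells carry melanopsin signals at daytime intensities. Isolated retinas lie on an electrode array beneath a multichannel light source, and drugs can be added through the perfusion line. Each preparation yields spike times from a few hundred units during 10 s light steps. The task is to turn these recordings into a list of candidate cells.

Spikes require synaptic drive plus melanopsin current to exceed threshold. Blockade removes the first term, leaving only strongly photosensitive cells visible. To expose weaker ones, hold that term constant instead: before drugs, compare melanopsin-high and melanopsin-low steps that match cones and both saturate rods. Melanopsin is slow, so require a late excess without an equivalent onset excess. Strong cells may max out under both spectra, so also test under blockade and accept either result. Mouse evidence is mixed; for rats, recalculate the match and check that onset responses agree.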